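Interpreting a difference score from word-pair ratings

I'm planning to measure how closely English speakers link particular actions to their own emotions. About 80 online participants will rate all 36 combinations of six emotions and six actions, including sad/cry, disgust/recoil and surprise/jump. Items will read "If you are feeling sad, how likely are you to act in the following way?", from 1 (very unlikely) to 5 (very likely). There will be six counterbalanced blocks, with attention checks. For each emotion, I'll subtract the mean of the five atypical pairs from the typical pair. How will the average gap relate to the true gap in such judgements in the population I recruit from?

What your scale records is a person's stated likelihood of acting a certain way when feeling an emotion. Familiar phrases such as "jump in surprise" could raise that rating even in someone who rarely jumps. This would matter if you were estimating actual behaviour, but shared language and beliefs are part of the judgements you want to measure. Guessing your purpose could add a little, though the pairings are intuitive enough that people hardly need prompting.

If there were no specific links, typical and atypical pairs would receive similar ratings overall. General agreeableness cancels in the subtraction. An action that seems likely under any emotion could inflate one emotion's score, but in your fully crossed design each action appears once as typical and five times as atypical, at one-fifth weight. Its general popularity therefore cancels exactly in the average gap.

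Careless responding could hide some signal. If 5% of retained participants answered randomly, a true gap of two points would shrink to about 1.9. It would take a large fraction escaping your attention checks to change the interpretation, and counterbalancing should keep order effects small.

I expect your average gap to be positive and close to the true gap in these judgements in the population you recruit from, with no substantial bias in either direction. If participants' average gaps have a standard deviation of roughly 0.7, then 80 people give a 95% margin of about 0.15 scale points. Report it as the difference in self-rated likelihood for these six emotions and actions.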